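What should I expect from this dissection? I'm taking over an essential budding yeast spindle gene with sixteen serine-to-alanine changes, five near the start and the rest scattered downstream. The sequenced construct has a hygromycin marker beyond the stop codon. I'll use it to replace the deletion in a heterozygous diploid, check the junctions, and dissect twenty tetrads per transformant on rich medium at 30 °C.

My first thought is two live spores if the sites are vital, and four if they aren't. But that assumes that what enters the cell is what ends up in the chromosome, although a second, unmodified copy is present throughout. Such a copy can probably overwrite individual changes by repair or recombination without disturbing a marker farther along.

Here the homolog retains all sixteen serines. I'd watch the five farthest from the marker most closely, though I can't predict which will go, or how often. Transformants may therefore disagree, and the bias is toward four healthy spores. The family with dying spores, which I'd be tempted to discard, could be the only true mutant.

So I can't predict or interpret growth until I know the genotype, because a properly targeted allele may still have shed mutations. I'll sequence the whole gene from marked haploids of several transformants, and label each by what it really carries. Where marked spores die, I'll sequence the integrated copy in the parent. If reversion persists, I'll test the complete allele from its own promoter on a centromeric plasmid, verifying it in the deletion haploids and running wild type on the same vector alongside.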